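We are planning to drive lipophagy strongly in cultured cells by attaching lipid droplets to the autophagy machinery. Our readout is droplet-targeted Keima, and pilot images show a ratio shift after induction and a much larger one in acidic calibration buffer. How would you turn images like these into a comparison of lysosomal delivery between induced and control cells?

Build the comparison around an independent test of delivery. The incoming lipid can impair acidification, making induced cells the most undercounted even when the reporter passes calibration.

Use a non-LC3-binding adaptor at matched expression as your control. Segment summed channels, display the background-corrected I560/I440 distributions, and fix a common cutoff at the 99th percentile of neutralized droplets.

Most importantly, identify lipid-stained droplets surrounded by tagged LAMP1 in three dimensions, regardless of LysoTracker signal. Within each condition, record how often enclosed droplets (s), free droplets (b), and droplets overall (p) exceed the cutoff. Report (p − b)/(s − b), or direct enclosure counts when s and b converge. Compare lysosomal acidity using clamps covering pH 4.5–7.5.

Next, look for exocytosis, which makes images understate cumulative delivery. Measure LAMP1 without permeabilization, and triglyceride in cells and serum-free medium at around six hours. Loss of TRPML1 or SYT7 should eliminate the induced release.

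Support comes chiefly from artificial tethers and uncalibrated dyes. Should s remain high across your conditions, ordinary thresholding is sufficient.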